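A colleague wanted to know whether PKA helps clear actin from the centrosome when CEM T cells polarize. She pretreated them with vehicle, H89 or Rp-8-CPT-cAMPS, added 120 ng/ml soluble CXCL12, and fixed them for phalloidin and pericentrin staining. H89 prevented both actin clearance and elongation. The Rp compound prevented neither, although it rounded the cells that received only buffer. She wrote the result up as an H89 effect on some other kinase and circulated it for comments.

Repeat the experiment with 30 and 40 ng/ml CXCL12 beside the original dose, holding the antagonist constant, for example at 200 µM for 30 minutes. Judge it at a reduced dose that still gives clear actin loss in vehicle. This matters more than any other revision.

The reason is that Rp-8-CPT-cAMPS must compete with cAMP, whereas H89 competes with ATP. Its IC50 is approximately Ki × (1 + [cAMP]/Ka), with Ki its inhibition constant and Ka the cAMP level that half-activates PKA. Strong stimulation can thus overwhelm a concentration that is sufficient at rest, and the rounded buffer controls fit that picture. Although CXCL12 signals through Gi, it produces a fast, modest cAMP rise in CEM cells that depends partly on calcium.

The analysis should express actin loss and shape change relative to buffer controls given the same drug. For shape, use 4 × area/(π × major axis²) at around five minutes. Otherwise, rounding at rest could pass for a blocked response. Any follow-up on coated chemokine will require a separate dose series.

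Next, she should record cAMP and PKA biosensors at ten-second intervals, including a sample loaded with BAPTA-AM (20 µM, 30 minutes) to assess calcium dependence. Forskolin is a poor substitute for chemokine here, because its large, lasting cAMP increase rounds T cells.

Finally, she should try cell-permeant Ht31 and its inactive control, each at 20 µM for an hour, against 120 ng/ml CXCL12. Ht31 disrupts type II PKA anchoring, so extra cAMP cannot outcompete it.

I would accept a role for PKA given early activation, inhibition at the weaker stimulus and agreement from Ht31, with both doses reported. For now, the draft should say "unresolved." Direct evidence for competition is thin, so she should also record PKA activity with antagonist at 120 ng/ml. Normal actin clearance despite suppressed PKA would support her original reading.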